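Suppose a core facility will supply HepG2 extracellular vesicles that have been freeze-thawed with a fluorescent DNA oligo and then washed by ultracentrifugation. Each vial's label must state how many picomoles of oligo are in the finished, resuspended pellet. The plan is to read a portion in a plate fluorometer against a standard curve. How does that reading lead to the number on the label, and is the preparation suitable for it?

A fluorometer adds up light from the entire well. After blank subtraction, the reading therefore contains a contribution from vesicle-associated oligo and another from free oligo. It cannot distinguish them, so free oligo has to be removed before the reading can describe the pellet.

Washing is a problem when the question is whether oligo ever associated with vesicles, or whether a loading mixture improves uptake. In HepG2 preps of about 15 µg, one ultracentrifugation removes nearly all oligo signal on capture beads, so uptake is better tested with the whole mixture against matched free oligo.

Here, the quantity wanted is what remains in the finished vial. Whether the spin loses vesicles or strips oligo from them, that material is absent from the product and should not be counted. Even a very low value would be the right one to report.

Wash as planned and prepare standards under the same buffer conditions as the sample. Divide blank-corrected fluorescence by the standard curve's slope to get concentration, multiply by any dilution factor and the vial volume, and put that amount on the label.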